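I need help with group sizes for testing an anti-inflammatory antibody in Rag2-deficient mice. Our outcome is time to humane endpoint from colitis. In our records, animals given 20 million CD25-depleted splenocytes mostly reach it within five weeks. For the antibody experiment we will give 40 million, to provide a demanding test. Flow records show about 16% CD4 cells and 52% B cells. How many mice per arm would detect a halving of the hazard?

Ordinarily you would take the historical event rate and treat it as conservative for a larger inoculum. That assumption fails here, because your new controls may have almost no events, leaving the antibody nothing to prevent.

Forty million cells would contain about 6.4 million CD4 cells and 21 million B cells. A conventional T cell pool that large can reestablish regulation with help from B cells and leftover CD25−Foxp3+ cells. Recipients can stay well for months, so longer follow-up is unlikely to rescue your power.

Return to 20 million, which supplies about 3.2 million CD4 cells and makes your records relevant. With equal arms, 80% power and two-sided 5% significance, the required number of events is 4 × (1.96 + 0.84)² ÷ (ln 0.5)², rounded up to 66. Divide by the expected proportion reaching endpoint across both arms, then halve for the number per arm.

The dose reversal has a narrow evidence base. If you still want the larger inoculum, first compare both doses in untreated mice, with histology fixed at day 28.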